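Dear colleague,

Seeing more protein in one piece of dried plasma than another, you might conclude that the donors differ. Yet on blood-separating strips, recovery is highest next to the red cells, for no established reason. The scissors alone can produce that result.

Someone reopening a young minipig's skull might as hastily decide that a fluorescent label has faded. In fact, growth can shift bone and brain until the labelled patch lies under the rim. Both observers believe that they have looked at the same place twice. Now consider your proposal.

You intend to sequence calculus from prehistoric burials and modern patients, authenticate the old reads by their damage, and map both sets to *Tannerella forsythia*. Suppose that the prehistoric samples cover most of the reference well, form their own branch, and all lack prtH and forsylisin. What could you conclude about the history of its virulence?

Very little, as yet, because you too would be assuming an unchanged field of view. Your reference accepts neighbouring species, just as the opening shows whatever cortex lies beneath it. Damage establishes age, and good coverage establishes only resemblance. Sampling a neighbour in the burials would turn a standing difference into an apparent historical event.

Your supposed result is just what *Candidatus* Tannerella abscondita produces. This sister species is common in ancient calculus, lacks those two genes, and still lives today. Missing genes can't identify it, however. Please assemble each sample de novo and cluster the genomes at 95% average nucleotide identity, including ancient and modern representatives from across the genus. Confirm the groups with a marker tree. Then choose your references, and interpret SNPs and absences only within a species.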